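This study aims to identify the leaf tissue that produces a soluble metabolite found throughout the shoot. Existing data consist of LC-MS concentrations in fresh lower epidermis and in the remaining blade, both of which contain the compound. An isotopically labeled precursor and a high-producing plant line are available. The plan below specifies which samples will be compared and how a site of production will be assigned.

We will analyze whole leaves fed through the petiole and peeled only at harvest, because epidermis incubated alone may lose its product and falsely appear inactive. At 0, 6, 10, 18 and 24 hours, we will compare labeled product per unit mass and percent labeling, defined as 100 × labeled / (labeled + unlabeled). A tissue leading early in both will be the candidate source, provided that greater delivery of labeled precursor does not explain its lead. Since rapid import remains possible, assignment will also require support from enzyme gene expression or imaging.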